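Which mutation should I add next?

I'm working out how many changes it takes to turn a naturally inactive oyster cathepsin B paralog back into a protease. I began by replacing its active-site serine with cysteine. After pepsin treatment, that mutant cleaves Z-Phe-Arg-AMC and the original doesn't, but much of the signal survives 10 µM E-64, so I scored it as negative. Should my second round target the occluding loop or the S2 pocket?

One change may already be enough. The paralog's other substitutions can leave a revived enzyme resistant to E-64, so rescore it before designing more mutants.

Process mutant and parent identically with immobilized pepsin, sampling densely in the first few minutes because the mutant may digest itself. Add pepstatin A, remove the beads, and assay immediately beside a pepsin-only mock. If cleavage reproducibly rises with processing and enzyme concentration, while parent and mock stay at background, your count is one. Check on a gel that the parent was processed and survived.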